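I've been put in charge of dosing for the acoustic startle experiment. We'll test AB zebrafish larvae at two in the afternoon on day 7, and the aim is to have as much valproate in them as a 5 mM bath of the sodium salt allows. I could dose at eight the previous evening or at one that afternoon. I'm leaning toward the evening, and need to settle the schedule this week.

A body concentration is a snapshot of what has entered and not yet been lost, so extra hours needn't add drug. In 6–7-day-old AB larvae at 5 mM, valproate climbs for the first hour to a few percent of the bath level. By hour 18 it is down about two-thirds, to under 1%. Evening dosing would then defeat my purpose.

Other labs' results are mixed, which is reason to confirm this in our fish. I'll run both schedules and harvest three pools of six from each at two o'clock. They'll get 15 seconds in 1% bovine serum albumin and matching thorough washes, then go for liquid chromatography–tandem mass spectrometry against standards in larval extract. Dipped-and-washed larvae will show surface carryover, and I'll note final bath concentration, pH and health. Siblings will provide startle and baseline movement after both soaks.

If the wash, bath or health is poor, I'll correct it and repeat. Given a clean run, I'll keep evening dosing if levels hold or rise, and dose at one o'clock if they fall.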